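Dear colleague,

An enzymologist would naturally assume that valinomycin simply removes the voltage across a vesicle membrane, letting a charge-moving enzyme run faster. But it can also inhibit a nitric oxide reductase directly. The two effects can cancel, and the enzyme then appears to move no charge.

Cell biologists place similar trust in endocytosis inhibitors. Given beforehand, these can reduce how many DNA nanostructures stick to a cell, as well as how many enter. The reason is unknown, but the entry route looks more important than it is. Each tool changes two things that feed one measurement, and each problem is exposed by measuring the second separately.

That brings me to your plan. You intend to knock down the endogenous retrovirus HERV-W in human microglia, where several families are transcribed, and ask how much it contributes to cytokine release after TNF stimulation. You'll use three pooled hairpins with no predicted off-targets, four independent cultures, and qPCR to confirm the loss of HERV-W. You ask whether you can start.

Your hairpins are the inhibitor, cytokine release is the single measurement, and the unobserved second quantity is RNA from the other families. Since that RNA can promote inflammation, losing it would resemble the uptake case, and you would overestimate HERV-W's direct contribution. The enzymologist can test for side effects by dissolving the membrane, but yours may depend on intact signalling, so you must look in the cells themselves.

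In monocytic cells, hairpins against one family can lower distantly related ones, possibly by interrupting interferon or NF-κB feedback on their promoters. I don't know that this holds for HERV-W in microglia, so please check first. Pick about five expressed or inducible families, whatever their resemblance to your hairpins, and verify that their primers cannot amplify HERV-W. Test the hairpins individually, with and without TNF, including non-targeting and no-reverse-transcriptase controls. Calculate each remaining fraction with its confidence interval, and name every family that falls when you explain the cytokine result.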